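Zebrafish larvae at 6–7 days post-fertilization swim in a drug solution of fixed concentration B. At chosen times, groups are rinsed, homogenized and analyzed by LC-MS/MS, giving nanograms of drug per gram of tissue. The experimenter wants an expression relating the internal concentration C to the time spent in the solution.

Drug enters at rate aB and leaves at rate kC, so dC/dt = aB − kC. With fixed coefficients and no drug initially, integration gives C(t) = (aB/k) × (1 − exp(−kt)).

Even this curve approaches aB/k, which can lie far below B. For mostly ionized valproate, expect about 1–3% of a millimolar bath.

Now allow the coefficients to change, as they can in animals with functioning livers and kidneys. If uptake slows or elimination accelerates until aB/k drops below C, the derivative turns negative. The larvae then lose drug in an unchanged bath, which the integrated formula cannot describe. For valproate, plan on roughly 1 : 3 : 1 at 5 min, 1 h and 18 h. Assuming accumulation toward B can overstate the overnight level more than tenfold.

It follows that the shape must be measured, especially as laboratories disagree about the decline and its mechanism is unproven. Sample at 5 and 30 min and at 1, 3, 8 and 18 h. Calculate µM = (ng/g) / molecular weight, assuming 1 g/mL, and fit a plateau only if one appears.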